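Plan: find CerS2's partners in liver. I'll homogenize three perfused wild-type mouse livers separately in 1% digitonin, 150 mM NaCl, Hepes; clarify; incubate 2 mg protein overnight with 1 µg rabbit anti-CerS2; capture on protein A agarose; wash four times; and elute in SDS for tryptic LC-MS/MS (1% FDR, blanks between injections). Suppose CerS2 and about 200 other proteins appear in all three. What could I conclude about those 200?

Let's begin with what the mass spectrometer responds to, which is peptides from anything SDS strips off the beads. The 1% FDR tells us the identifications are mostly right, and the blanks address carryover. Neither tells us that a protein arrived because of CerS2.

What else could bring it there? We have 2 mg of liver protein sitting overnight with antibody and then meeting agarose. If just 0.01% survives the washes, that is 200 ng, roughly enough to identify hundreds of proteins. Perfusion removes blood, but leaves abundant metabolic enzymes, chaperones, ribosomes and cytochromes P450. These stick reproducibly, as would anything the antibody cross-reacts with. So if CerS2 had no partners at all, we could still see CerS2 and about 200 other proteins in all three livers. Background could account for most of our list.

We also have to consider that CerS2 sits in the ER membrane. Digitonin preserves complexes, but can leave small membrane patches that carry unrelated neighbours, especially after only a benchtop spin. This is probably a smaller contribution, and clarifying at about 100,000 g would reduce it.

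We can conclude only that these 200 proteins are reproducibly recovered by this procedure. Most are probably background, and we cannot tell which are partners. We should run the same antibody in parallel on CerS2-knockout liver and select proteins quantitatively enriched in the wild-type pull-down, checking inputs because the knockout alters the liver itself. If knockout tissue is unavailable, matched nonimmune rabbit IgG plus a second antibody against a different CerS2 epitope is a reasonable substitute. Enriched candidates then merit reciprocal immunoprecipitation, which would support association, though not necessarily direct binding.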